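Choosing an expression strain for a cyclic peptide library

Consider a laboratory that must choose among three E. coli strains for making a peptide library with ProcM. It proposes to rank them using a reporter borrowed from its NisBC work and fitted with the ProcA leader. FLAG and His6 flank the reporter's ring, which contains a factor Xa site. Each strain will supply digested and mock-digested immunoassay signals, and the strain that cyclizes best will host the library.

A reporter can rank hosts only if the enzyme is able to modify it. The proposed reporter fails this requirement. It forms a largely resistant product with NisBC, yet in E. coli it gives none with ProcM, even when the leader matches. A ranking based on it would compare background readings, and might lead the laboratory to abandon the library altogether.

The remedy is to substitute HA for FLAG and retain His6. This yields detectable resistance, although cyclization may remain incomplete. The likely reason is that highly charged FLAG hinders ProcM more than the comparatively neutral HA does. Tags should accordingly be reviewed together with the leader at every change of synthetase.

Each strain should express the HA reporter with and without ProcM. The peptide is captured by one tag and detected by the other, so that only bridged molecules retain signal after cleavage. Percent resistance equals 100 times the digested signal divided by the mock-digested signal. Among strains with a good undigested signal, choose the one with the greatest ProcM-dependent resistance.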